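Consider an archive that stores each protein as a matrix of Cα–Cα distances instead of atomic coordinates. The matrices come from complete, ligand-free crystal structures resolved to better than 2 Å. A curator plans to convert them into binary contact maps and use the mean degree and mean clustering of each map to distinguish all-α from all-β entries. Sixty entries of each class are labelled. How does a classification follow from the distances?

The usual first move is thresholding at 8 Å, which leaves the classes overlapping.

A threshold r sets Aᵢⱼ = 1 for distinct residues closer than r, and 0 otherwise. Hence degree is dᵢ = ΣⱼAᵢⱼ, and clustering is (A³)ᵢᵢ/[dᵢ(dᵢ−1)]. Both averages therefore depend on r, so overlap at one threshold cannot disqualify them. They separate the classes near 5.5 Å, but by 5.0 Å triangles almost vanish and clear separation is lost.

Sweep 5.0–6.0 Å in 0.25 Å steps, fit a logistic regression on both averages, and choose a threshold where accuracy on held-out families stays high.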